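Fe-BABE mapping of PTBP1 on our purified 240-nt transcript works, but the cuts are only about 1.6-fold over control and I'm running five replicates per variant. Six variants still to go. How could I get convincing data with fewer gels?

I'd spend one gel improving the contrast before running the six variants. At 1.6-fold, lowering the background will probably buy you more than extra replicates.

Using your best conjugate, run untreated RNA, conjugate without ascorbate and peroxide, and complete reactions with both conjugate and mock-labelled cysteine-free protein.

If your transcript is largely unstructured, also run the complete pair in 9% (v/v) splicing-competent nuclear extract with 1 mM ATP and 20 mM creatine phosphate. Extract can improve contrast despite its scavengers, probably because its proteins keep PTBP1 off weak sites. Start with 100 nM RNA and 0.9 and 1.2 µM protein, binding for 30 to 45 minutes at 30 °C. The gain is uncertain, so keep it only if your ratios improve.

Then work through these in order:

- If untreated RNA gives bands, the background is nicks or reverse transcriptase stops. Gel-purify the transcript and, if you use primer extension, switch to end-labelled RNA. Labelling each end separately should cover most of 240 nt.
- If the cysteine-free reaction adds background, suspect stray iron or off-target labelling. Desalt again and use Chelex-treated buffer, adding any magnesium afterwards. Cuts from unactivated conjugate suggest nuclease, so repurify it.
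- If controls are clean but cuts are weak, remove glycerol, Tris and DTT, which scavenge radicals. Aim for over 80% labelling by mass spectrometry and, in plain buffer, use the least protein that shifts about 90% of the RNA.

On the same gel, try freshly made 5 mM ascorbate and 0.05% peroxide for 0.5, 2 and 10 minutes on ice. Choose the best contrast that leaves at least 70% of the RNA intact.

If you reach about threefold, three independent reactions per variant should do. All six variants, shared controls, a reference conjugate and ladders fit on one 20-lane gel, so that means three gels per labelled end or primer. Normalise to bands outside the cleavage sites, integrate each cluster in a fixed window, and compare with the control on the same gel. Showing that unlabelled PTBP1 competes away the cuts is more persuasive than a fifth replicate.

If the contrast won't budge, use fluorescent primer extension with capillary electrophoresis, which puts all your replicates on one plate, though it retains the reverse transcriptase background. Sequencing is only worth setting up if many more variants are coming. Either way, freeze half of each quenched, precipitated sample so that a failed run costs only the readout.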